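Where does the error go when part of a model is wrongly held still? In dating an evolutionary tree, a misplaced root sends it into the branches, whose estimated durations then disagree with the numbers of mutations they carry.

In NMR of cocoa butter, prescribing one decay curve per crystal form yields crystals that diffraction cannot find, probably because one curve mops up another's misfit. Either way, the damage appears in whatever was allowed to vary.

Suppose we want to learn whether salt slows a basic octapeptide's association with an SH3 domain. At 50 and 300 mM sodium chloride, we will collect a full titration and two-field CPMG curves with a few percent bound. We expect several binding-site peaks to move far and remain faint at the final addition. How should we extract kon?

Any fit must either assume or estimate how the bound state relaxes, and a wrong assumption will spread. Equating its R2 with the free value would act like the fixed root or prescribed curve, because persistently faint peaks suggest exchange among bound conformations. Empirically, the bound population, pB, then falls, and Kd can rise tenfold despite correct |Δω|. Association would look too slow, perhaps unequally at the two salt concentrations.

Instead, fix pB from each buffer's titration Kd and float both states' R2 values. Check that large bound values coincide with the faint peaks, then calculate kon = (1 − pB)kex/Kd. Run the equal-R2 fit too, and trust a salt effect that survives both treatments.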